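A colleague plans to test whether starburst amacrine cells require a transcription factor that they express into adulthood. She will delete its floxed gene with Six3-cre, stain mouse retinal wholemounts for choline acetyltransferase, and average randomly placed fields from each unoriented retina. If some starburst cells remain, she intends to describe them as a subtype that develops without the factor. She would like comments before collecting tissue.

Averaging random fields can demonstrate a large loss, but it cannot show that the remaining cells ever lost the gene. In Rx-cre Nfia mice, large parts of nasal retina lack NFIA entirely, while scattered cells elsewhere keep it, including the AII amacrine cells that remain there. Averages mix those territories, and central dorsoventral sections miss the best-deleted one.

Why does that happen? The surviving cells probably escaped recombination, but the nasal preference has no established explanation. She needs neither answer to check her own tissue. The pattern comes from one Rx-cre colony, so she should not presume that Six3-cre favors the same side.

She should mark nasal, add an antibody against her factor, and compare double-positive densities in nasal, dorsal and ventral fields, each relative to the corresponding littermate region. If nasal deletion is fuller, she can first try counting there separately against position-matched controls, selecting fields by absent protein. Even negative survivors might have lost the gene after forming.

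I recommend proceeding with orientation and the co-stain added, and dropping the subtype claim.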